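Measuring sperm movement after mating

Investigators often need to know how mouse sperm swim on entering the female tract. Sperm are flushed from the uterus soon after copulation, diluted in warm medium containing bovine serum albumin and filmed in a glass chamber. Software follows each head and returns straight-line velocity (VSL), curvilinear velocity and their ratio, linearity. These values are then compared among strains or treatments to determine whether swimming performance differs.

Such values describe swimming only when the cells are free to move. Albumin generally ensures this for epididymal sperm, but around three quarters of freshly ejaculated sperm still bind to glass by their heads. Accessory gland secretions are the probable cause. The exact proportion rests on limited evidence and should be checked locally.

Bound sperm continue to beat and can enter the motile average. When a fraction f remains bound throughout tracking, the relationship is:

mean VSL ≈ (1 − f) × free-swimming VSL

Differences in adhesion can thus pass for differences in speed. Excluding bound cells on bare glass may select an atypical minority. Prolonged capacitation frees only some, and these emerge hyperactivated. The remedy is a nonadhesive surface shown to work with fresh ejaculated sperm.

1. **Coat both surfaces.** Dip the warm, clean slide and coverslip in molten 0.5–1% agarose in water, drain, and dry to a thin film. This is a starting recipe that requires testing. An albumin precoat cannot be assumed to suffice.
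2. **Prepare the chamber.** Turn the coatings inward, separate them by about 100 µm, rehydrate with 37°C medium and drain.
3. **Validate with the right cells.** Share a fresh ejaculate between coated and uncoated chambers. This is the essential control, and epididymal sperm cannot replace it because they seldom bind to either.
4. **Score the videos.** Sort motile sperm into free, intermittently bound and continuously bound classes. A motionless head with a beating tail marks binding.
5. **Judge the surface.** Aim for binding of about 10% or less with no loss of tail activity. Otherwise, look for breaks in the film or test another coating, such as poly-HEMA.
6. **Standardize timing.** Adhesion changes as samples age, so record at a short, set interval after mating and collection.
7. **Report both outcomes.** Derive kinematics from tracks without binding, and state each male's bound fraction. When groups differ in binding, determine whether including those tracks changes the interpretation.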